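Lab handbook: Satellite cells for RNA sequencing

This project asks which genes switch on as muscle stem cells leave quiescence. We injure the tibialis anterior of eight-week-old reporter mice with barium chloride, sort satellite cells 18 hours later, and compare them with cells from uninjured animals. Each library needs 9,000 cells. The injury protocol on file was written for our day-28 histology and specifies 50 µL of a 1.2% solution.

1. **Reduce the injection to 10 µL of 1.2% barium chloride.** The injury kills satellite cells as well as fibres. Even 10 µL removes about half, while 50 µL kills far more and delays division in the survivors. The difference fades later, which is why the histology protocol works.
2. Under anaesthesia with analgesia, inject lengthwise with a microsyringe and 30-gauge needle, withdrawing slowly to spread the dose.
3. Pilot the 18-hour harvest. Divide cells per injured muscle by cells per uninjured muscle, because you need to know what fraction your libraries represent.
4. Divide the cells required by a conservative yield, since recovery varies widely. Assuming 1,800 per muscle until the pilot is done, each library takes five muscles.
5. Stain sections for Pax7 at several levels to distinguish cell loss from poor extraction. Look for spared regions too, as these contribute quiescent cells. Correct them through needle placement first.
6. Report absolute counts with the expression data, which describe survivors only.

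Evidence for this volume is limited, so let the pilot confirm that it suits our mice.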